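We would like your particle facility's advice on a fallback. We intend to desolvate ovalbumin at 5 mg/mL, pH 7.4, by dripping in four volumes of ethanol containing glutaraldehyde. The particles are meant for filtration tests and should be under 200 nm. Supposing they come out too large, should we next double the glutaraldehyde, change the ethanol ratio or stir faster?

Each of those options still delivers the hardening agent together with the solvent that causes assembly. Under that arrangement, clusters that merely touch can be bonded before they drift apart, so an additive meant to end growth may prolong it.

In your recipe, every drop both crowds the ovalbumin and adds glutaraldehyde. Doubling the dose could move you further from 200 nm, and you might spend weeks on stirring speeds with the main influence still in place.

We can only suspect this for your materials. The evidence concerns DTSSP and one small tetramer, whose particles grow with the amount of crosslinker present during ethanol desolvation, probably by bridging. They are smallest when crosslinked after collection, and ethanol ratio has little effect. Ovalbumin and aldehyde chemistry may differ.

We would therefore test timing first. Desolvate with plain ethanol, pellet at 15,000 × g for 15 minutes, and sonicate into the starting volume of amine-free buffer. Add your normal amount of glutaraldehyde at that point. In parallel, make replicate batches with half and all of that amount in the ethanol, and size everything in one aqueous buffer. If early crosslinking is responsible, diameter should rise from the late-fixed batch through the two doses. Measure recovery too. If the unfixed cores dissolve, use the lowest early dose that keeps them intact.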